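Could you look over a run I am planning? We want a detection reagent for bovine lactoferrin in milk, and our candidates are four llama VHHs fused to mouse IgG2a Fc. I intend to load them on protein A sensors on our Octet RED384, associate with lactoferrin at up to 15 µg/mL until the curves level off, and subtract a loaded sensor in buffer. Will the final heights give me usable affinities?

Find out what happens after the curves level off before you use those heights. Antigen binding speeds the departure of some antibodies from protein A, and this is known for a fusion of your format against a different target. The signal climbs, flattens and then sinks, so stopping at the top gives a convincing imitation of equilibrium. Your buffer sensor has no antigen bound and cannot report the extra loss.

For each fusion, load three sensors to the same level. Put one in 15 µg/mL lactoferrin, one in an unrelated protein and one in buffer. Put a fourth, carrying an unrelated antibody, in lactoferrin. Record for two hours and inspect the unsubtracted traces. A fusion is affected if its lactoferrin trace alone declines faster than the buffer trace, and crossing below that trace confirms release. Test all four, because a shared Fc does not guarantee shared behavior.

Keep protein A and buffer subtraction for those that pass. Couple the others to amine-reactive sensors, a workable route though not a proven source of better constants, and verify that the decline is gone before fitting.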